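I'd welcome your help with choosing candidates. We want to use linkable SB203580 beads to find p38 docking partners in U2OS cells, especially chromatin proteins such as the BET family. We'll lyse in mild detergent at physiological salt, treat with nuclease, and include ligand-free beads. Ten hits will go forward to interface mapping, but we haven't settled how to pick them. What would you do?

Bridging by DNA is the standard worry with chromatin hits, and your nuclease largely removes it. What remains is that you are using a drug as a handle for one protein, and reading everything else as attached to that protein. Drugs can fit pockets in unrelated families, whose members then look like excellent partners, being reproducible and absent from blank resin.

Your handle probably also fits bromodomains. Ranking by enrichment could therefore send you mapping interfaces between p38 and proteins that never needed it to reach the beads.

Linkable SB203580 enriches BRD2, BRD3 and BRD4 together, as do VI16743 and other unrelated kinase ligands. Set those three aside as putative direct binders pending competition. A published link to a recovered kinase shouldn't override that, nor should the absence of an obvious acetyl-lysine mimic.

Choose your ten using separate dose series of free SB203580, a BET inhibitor and a structurally unrelated, selective p38 inhibitor. Free SB203580 alone cannot distinguish partners from targets. Advance proteins whose curves follow p38 under the selective inhibitor. Any that stay behind, yet leave with the BET inhibitor, belong on your list of likely drug targets.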